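A hasty observer would declare the bacteria dormant. Taken from mouse feces and incubated in a dilute extract of the same material, they show next to no DNA synthesis. Yet they label readily when half the liquid is rich broth. The extract probably just gives them too little to grow on.

The same observer might call retinal pigment cells insensitive to red light. In a clear buffer chosen to reduce background, illumination leaves their nitric oxide signal unchanged. Include the fuel pyruvate and the signal rises, possibly because of how pyruvate feeds respiration.

The mechanisms may differ, but each time a sensibly chosen liquid leaves something out, and the cells take the blame.

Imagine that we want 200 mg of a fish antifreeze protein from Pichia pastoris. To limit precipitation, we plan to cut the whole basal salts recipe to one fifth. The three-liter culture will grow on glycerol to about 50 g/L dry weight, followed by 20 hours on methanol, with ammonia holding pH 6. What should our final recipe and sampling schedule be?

Once again a liquid is being made leaner for a good reason, so ask what else leaves with the salts. The counterpart of the missing broth or pyruvate is ammonium, most of which disappears when there is less phosphoric acid to neutralize. A poor harvest would be blamed on the clone.

Here, though, a late supplement cannot rescue matters. Limited production experience shows that proteolysis can strike abruptly and destroy all the secreted protein, perhaps because of nitrogen starvation. Checking once a day is too slow.

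Per liter, combine 5.3 mL of 85% phosphoric acid, 0.2 g calcium sulfate, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate and 0.8 g KOH with the usual glycerol and trace salts. Add 5 g ammonium chloride before any ammonia. Once glycerol feeding begins, sample every few hours for ammonium and intact protein.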